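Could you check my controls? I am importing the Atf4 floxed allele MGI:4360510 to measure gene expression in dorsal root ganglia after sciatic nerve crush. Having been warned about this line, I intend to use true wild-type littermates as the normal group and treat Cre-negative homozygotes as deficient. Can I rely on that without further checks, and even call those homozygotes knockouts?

Yes, wild types are the right controls, and deficiency is the right default. Calling your homozygotes knockouts takes one check, because colonies might differ. There is a colony in which they show no detectable ATF4 induction in injured ganglia without Cre, but yours is untested. Blot ganglia from about three Cre-negative homozygotes and three wild-type littermates, uninjured and 24 hours after crush. Require a p-c-Jun rise in both genotypes and a clear ATF4 band in injured wild types. If the homozygotes lack that band, use them as your ATF4-deficient group.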